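When fast-growing mammalian tumor cells are injected into zebrafish yolk at 2 days post-fertilization (dpf), it is natural to expect steady expansion. Instead, burden can rise, stay flat or decline, even for cells that grow well elsewhere.

Between days 1 and 3 after injection, human melanoma at 34 °C shrinks by about a third in yolk but more than doubles in the perivitelline or pericardial space. Ewing sarcoma nearly vanishes in yolk but grows in the perivitelline space. Glioblastoma at 31 °C stays flat in yolk but grows in brain. These early patterns neither rule out a later drop nor show that warming the fish helps.

B16-F10 mouse melanoma rises and then falls. With about 500 cells in yolk at 31 °C, expect burden to grow by roughly two-thirds by day 3 after injection, or more than double for tumor-repopulating cells selected in soft fibrin. Burden then drops abruptly between days 3 and 4 (5 to 6 dpf). Both populations decline through day 6, although some cells survive and keep spreading.

Dexamethasone prevents the abrupt drop, so the loss depends on a drug-sensitive process and is not inevitable in yolk at 31 °C. Host immunity is a likely but unproven explanation, as the drug could also act directly on tumor survival. Whether the drop and rescue extend to other lines, sites, injection ages, temperatures or immunodeficient fish isn't established.

1. Image daily from day 0 to day 6, since an endpoint alone can hide a rise and fall. Projected tumor area × mean fluorescence, calibrated to cell number and normalized to day 0, works as a measure of burden.
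2. If burden peaks, report growth (peak/initial) and persistence (final/peak) separately. Otherwise, the usual final/initial ratio is still right.
3. To maintain B16 yolk grafts past day 3, treat with dexamethasone at a dose the larvae tolerate, keeping a vehicle control. It prevents the drop and leaves more tumor cells on days 5 and 6. Start there for similar late drops, but don't assume it rescues grafts that decline from the outset.
4. Count distant foci separately from total burden. To separate vessel exit from growth, one approach that works is injecting about 200 to 300 cells into the pericardium and measuring the extravasated fraction of tumor area in the tail at 12 hours.

Results differ between labs, so pilot your cells in the yolk and another site, such as the perivitelline space, at the same temperature, imaging daily without assuming a peak exists. If they grow only at the other site, run the experiment there.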